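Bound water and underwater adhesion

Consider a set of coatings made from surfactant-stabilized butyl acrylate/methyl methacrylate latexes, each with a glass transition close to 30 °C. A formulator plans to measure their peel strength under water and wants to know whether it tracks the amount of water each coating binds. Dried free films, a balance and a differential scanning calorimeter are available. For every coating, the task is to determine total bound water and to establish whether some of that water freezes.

The most important choice is how long the film spends in water before the scan. It is tempting to add water to a dry piece in the pan and begin at once, but these coatings take up water over days. A freshly wetted piece shows no freezing bound water even at −60 °C, whereas the same coating immersed for a week shows a peak for it near −45 °C. Heating and cooling the pan a few times does not supply the missing contact time.

The quick preparation still yields a substantial figure for total bound water, which makes it look credible. That figure, however, lies roughly 15–50% below the week-soaked value. Since the gap varies with formulation, it can distort a plot of adhesion against bound water.

The procedure is as follows.

1. Cut test pieces and companion pieces from each coating, and weigh them dry.
2. Keep them immersed in excess water for about a week, weighing the companions every day.
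3. Weigh each test piece at loading and seal the pan. Calculate total water as loading mass minus dry mass.
4. Scan between −60 and 60 °C at 5 °C/min. The lower limit matters, since a run ending at −30 °C never reaches the colder peak.
5. On the cooling trace, identify supercooled free water near −20 °C and freezing bound water near −45 °C.
6. Convert the free-water peak area to a mass, using the heat of crystallization of water at that temperature.
7. Calculate total bound water as total water minus free water, and divide by dry mass to compare coatings.

A week brings out the peak without necessarily saturating the film. Some coatings level off in about four days, while one containing a polyethylene glycol comonomer may still be gaining at around ten. A coating whose companions are still gaining must not be described as equilibrated.

Plot peel strength against the values from the immersed films, and give the immersion time in the caption.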